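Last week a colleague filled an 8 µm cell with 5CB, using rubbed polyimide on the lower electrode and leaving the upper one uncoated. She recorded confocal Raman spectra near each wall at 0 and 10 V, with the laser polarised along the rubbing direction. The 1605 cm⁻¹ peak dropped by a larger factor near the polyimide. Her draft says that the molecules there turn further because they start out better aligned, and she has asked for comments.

The explanation is plausible, but these ratios cannot establish it. Switching changes the refractive index, which moves and distorts the focus differently at each depth, so her gap could be mostly optical. She should divide the 1605 cm⁻¹ intensity, S, by the polarisation-insensitive 625 cm⁻¹ intensity, N, from the same spectrum. Both bands come from one volume, so the collection change cancels. She should then compare R = (S_off/N_off)/(S_on/N_on) between the walls, including the noise in N. Only a gap that remains supports different reorientation.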